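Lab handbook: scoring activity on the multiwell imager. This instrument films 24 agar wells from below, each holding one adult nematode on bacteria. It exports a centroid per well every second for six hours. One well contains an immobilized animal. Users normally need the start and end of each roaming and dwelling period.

Fit a hidden Markov model with Student's t emissions. Gaussian emissions let one stray centroid force a switch, even after log transformation, shredding long bouts.

1. Flag reversals (r = 1) where successive velocities have v₁·v₂ < 0. Skip turning angle, which mostly reflects reversals and becomes noisy in slow animals.
2. Calculate speed and acceleration, |v₂−v₁|/Δt, substituting |v₂+v₁|/Δt at reversals. Their correlation helps identify dwelling.
3. Apply asinh(value/noise), taking noise from the immobilized animal, to avoid a long left tail.
4. Use the emission pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−3.5), which limits an outlier's influence. Here p is reversal probability, S is 0.6 times the covariance, and q = (x−μ)ᵀS⁻¹(x−μ) for features x and state mean μ.
5. Fix switching probability at Δt/τ, starting with τ = 86,400 s, so that switches require sustained evidence.
6. Split a one-state fit into slower and faster copies. Iterate forward-backward with posterior-weighted moments, pooling covariance for stability. After convergence, run one unconstrained pass.
7. Refit time-shuffled frames, where switching should largely vanish. Vary and report τ, because durations depend on it.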